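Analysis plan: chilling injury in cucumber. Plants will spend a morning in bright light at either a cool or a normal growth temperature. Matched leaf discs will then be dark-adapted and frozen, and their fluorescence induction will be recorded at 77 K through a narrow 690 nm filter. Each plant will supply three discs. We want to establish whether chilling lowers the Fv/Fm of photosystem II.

The outcome will be the ordinary ratio (Fm − Fo)/Fm, with no spectral correction.

We considered whether overlap between the photosystems requires more. It does when a far-red signal from a frozen leaf is attributed to PSI, as in estimates of spillover. PSII emission trails beneath and beyond the PSI band, inflating the variable fluorescence there. Such work calls for scanning Fv/Fm from 730 to 780 nm, detecting at its minimum near 750 nm, and fitting the residual PSII share with the help of the Fm spectrum.

Our only channel is at 690 nm, where emission can be treated as coming from PSII, and PSII is the subject of our question. No signal is being assigned to PSI, so a far-red scan would not change the outcome.

We will subtract the instrument background, confirm that each trace reaches a plateau, and calculate Fv/Fm for each disc. Discs will be averaged within plants. We will report the difference between treatments with a 95% confidence interval, taking the plant as the unit of replication.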